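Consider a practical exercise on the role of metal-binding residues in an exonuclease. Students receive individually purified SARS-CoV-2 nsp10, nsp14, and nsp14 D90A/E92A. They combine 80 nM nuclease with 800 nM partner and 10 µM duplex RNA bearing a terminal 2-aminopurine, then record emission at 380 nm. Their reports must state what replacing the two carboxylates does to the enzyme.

Losing catalytic residues does not establish that an enzyme is dead. For this variant the evidence is divided: slow, partner-dependent cleavage is possible, yet plentiful enzyme can leave RNA apparently untouched in other assays. Each preparation therefore requires measurement.

Follow an enzyme-free blank, each of the three proteins alone, and both complexes, holding concentrations constant and continuing far past wild-type completion. Cleavage that emerges only when variant meets partner argues for residual catalysis, provided no wild type was carried over. Comparable cleavage by either alone implicates contamination. State whether activity was detected, under what conditions, and with what detection limit.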